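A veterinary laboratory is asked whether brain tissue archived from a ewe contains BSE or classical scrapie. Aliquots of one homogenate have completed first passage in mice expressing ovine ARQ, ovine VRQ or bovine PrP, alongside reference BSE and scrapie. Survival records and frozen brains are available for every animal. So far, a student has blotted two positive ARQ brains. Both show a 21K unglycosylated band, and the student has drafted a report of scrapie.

A hasty report could clear a true BSE case on the strength of two brains.

**1. Why do the blots fail to settle the matter?**

The recipient helps determine band size. Even reference goat BSE can give 21K in a minority of brains in some ARQ lines, while another line with identical PrP gives only 19K. Conversely, scrapie can give 19K, especially in bovine PrP mice. Each line therefore needs its own references.

**2. What should the student calculate?**

She should compare transmission efficiency across the three lines. After removing negative animals lost before day 100, she multiplies the fraction positive in each line by a score for the mean survival of its positive animals.

| Mean survival in days | Score |
|---|---|
| Below 200 | 1.00 |
| 200–299 | 0.83 |
| 300–399 | 0.67 |
| 400–499 | 0.50 |
| 500–599 | 0.33 |
| 600 or more | 0.17 |

The isolate is BSE-like if efficiency is lower in VRQ mice than in both ARQ and bovine PrP mice.

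**3. What else is needed before she reports?**

She must type every positive brain separately and count 19K, 21K and mixed patterns. Any 19K keeps BSE open pending the comparisons. In bovine PrP mice, mostly diglycosylated PrPSc supports BSE, whereas scrapie-derived 19K is much less glycosylated. Wild-type RIII mice, if available, add a check, with 19K expected for BSE and 21K for scrapie.

She may exclude BSE only if both the efficiency profile and the blots support scrapie. Disagreement, or poor transmission in every line, is inconclusive. Low titre can distort the profile, and mixed infections are untested. The approach rests on limited goat evidence, so she should confirm that her references separate as expected before applying it to a sheep.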